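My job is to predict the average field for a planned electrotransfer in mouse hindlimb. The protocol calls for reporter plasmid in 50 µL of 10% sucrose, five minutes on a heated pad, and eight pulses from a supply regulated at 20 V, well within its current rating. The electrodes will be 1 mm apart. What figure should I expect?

That wait catches my eye, because an early difference can vanish before it is used. A strong T cell receptor's lead over a weak one, for instance, can disappear overnight as both responses level off. Sucrose's lowering of muscle conductance is likewise gone by five minutes, probably through ion entry and dispersal. With current fixed, voltage then falls and the field gain is forfeited, which is why such pulses must follow injection immediately.

But that loss requires a voltage that is free to fall, and this supply holds it at 20 V. Recovering conductance will mainly draw more current. I'll report a nominal average field of 200 V/cm and leave the timing alone.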